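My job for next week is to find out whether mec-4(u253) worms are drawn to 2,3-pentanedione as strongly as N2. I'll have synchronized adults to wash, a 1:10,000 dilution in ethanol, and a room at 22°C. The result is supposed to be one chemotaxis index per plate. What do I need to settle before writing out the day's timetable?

I need to settle when the odor goes on. Washed mec-4(u253) animals stay clumped for roughly 15 minutes, so spotting straight away would start the test before they spread out. That might reduce their index, or they might simply get there later. Waiting is workable, though I can't claim it gives better scores. N2 must wait too, or I'd be changing timing along with genotype. I'll blot both on unspotted plates, allow 15 minutes, and check that they've dispersed. Then I'll spot odorant and ethanol, with azide following 5 minutes behind.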